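Empty nanodisks, tiny lipid-protein carriers, can make cultured mouse blood progenitors multiply, for unknown reasons. Compare loaded disks with buffer alone, and their cargo collects credit for that growth. A treatment includes everything that comes along with its active part.

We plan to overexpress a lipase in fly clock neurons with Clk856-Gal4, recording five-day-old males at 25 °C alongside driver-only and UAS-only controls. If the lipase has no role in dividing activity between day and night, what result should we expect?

Only one group carries any load, and loads can act whatever their identity. The lipase is our cargo, protein production our disk, and the parental lines our buffer. An irrelevant lipase might therefore look like a regulator.

With tim-Gal4, even unrelated proteins can shift day/night activity while sparing free-running period and rhythm strength, and parental controls cannot reveal this. For our driver it is only a suspicion, so check:

1. Cross the driver to UAS-lacZ and UAS-luciferase, matching background, copy number and, ideally, insertion site.
2. Record about 32 flies per genotype together, including all parental lines.
3. Compare each unrelated protein with its parents to measure any general shift.
4. Credit the lipase only if it differs from both unrelated proteins and its own parents.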